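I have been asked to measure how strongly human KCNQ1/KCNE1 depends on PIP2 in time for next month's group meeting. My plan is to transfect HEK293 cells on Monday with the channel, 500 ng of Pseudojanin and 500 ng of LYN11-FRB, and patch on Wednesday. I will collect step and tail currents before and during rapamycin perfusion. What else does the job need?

I need to know what my starting current represents. Under these conditions the enzyme and anchor all but abolish this current before rapamycin arrives. If I scale each cell to its own starting value, I will be calling a remnant 100%. Not every lab gets the same result, so I must measure it in our cells.

That means two more dishes on Monday. One gets channel, anchor and 500 ng of catalytically dead enzyme, and the other gets just the channel and a fluorescent marker. I will record all three on Wednesday.

My temptation will be to abandon flat cells as failed transfections, but that would throw away the strongest suppression. Fluorescence will decide which cells count. Two minutes after break-in, still without drug, I will take end-of-pulse and tail amplitudes, divide by capacitance and compare groups.

If active and dead match, I will compare their rapamycin ratios at equal times. If active is lower, that loss goes on my first slide, and I will label the ratios as responses of the surviving current.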